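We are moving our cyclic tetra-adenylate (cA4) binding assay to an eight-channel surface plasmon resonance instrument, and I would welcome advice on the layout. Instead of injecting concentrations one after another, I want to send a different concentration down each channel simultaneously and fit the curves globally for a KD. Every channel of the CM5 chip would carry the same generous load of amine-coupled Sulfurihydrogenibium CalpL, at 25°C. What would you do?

A 1:1 fit counts all departing ligand as dissociation, however the injections are arranged. Tightly packed CalpL assembles and cuts cA4, so escaping fragments will make your affinity look around 50-fold weaker.

Use the channels to vary protein loading instead. Couple at 1000, 500, 250, 125, 62.5 and 31.25 nM, then run full concentration series of cA4 and non-cleavable 2′F-cA4 over each, confirming the analogue's resistance by HPLC. Reduce loading until the cA4 KD flattens out, and report that figure next to the analogue's.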